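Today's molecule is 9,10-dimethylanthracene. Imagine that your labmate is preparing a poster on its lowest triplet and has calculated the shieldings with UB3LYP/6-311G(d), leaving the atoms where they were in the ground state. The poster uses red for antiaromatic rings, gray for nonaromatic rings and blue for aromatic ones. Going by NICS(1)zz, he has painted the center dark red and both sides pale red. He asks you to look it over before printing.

Tell him that pale red might really be gray. UB3LYP exaggerates triplet antiaromaticity in small acenes, by something like 10–30 ppm against full π-space CASSCF, and an ⟨S²⟩ of 2 won't warn him. We have little evidence on derivatives, so he should test his own. Have him compute CASSCF shieldings with gauge-including orbitals, putting fourteen π electrons in fourteen orbitals. If that costs too much, he can repeat his job with UHF, which usually misses on the other side. Where both methods say red, red stays. Where modest values fall either side of zero, the ring is probably gray.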